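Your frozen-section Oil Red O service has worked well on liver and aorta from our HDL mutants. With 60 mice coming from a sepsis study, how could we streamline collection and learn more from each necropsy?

I would use a fixed necropsy sequence and divide each organ for several readouts. Two people can usually manage 10 to 15 mice per session with prelabeled containers. Stagger the challenges to match, balancing genotypes across days.

1. Record weight, temperature, score and glucose, then collect cardiac blood. Aliquot heparin plasma for lipids, cytokines, ALT, urea and corticosterone.
2. For live infection models, collect blood, peritoneal lavage and a piece of spleen aseptically for bacterial counts.
3. Divide the same liver lobe each time between OCT, formalin and liquid nitrogen.
4. Take both adrenals, one for Oil Red O and one for RNA or cholesterol. These are the most valuable addition, because HDL supplies cholesterol for the stress steroid response. Include about five unchallenged mice per genotype, since some lines are depleted at rest. If cortical lipid area and septic corticosterone are below wild-type, run steroid and vehicle arms in every genotype before attributing survival differences to immunity. Judge rescue within each genotype, because steroids can harm controls.
5. Fix kidney, spleen and inflated lung for about 24 hours for paraffin sections, freezing a portion of each first.

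Skip the slow aortic dissection unless you have a vascular question. If embedding holds you up, fix the Oil Red O samples in 4% paraformaldehyde overnight, sink them in 30% sucrose and embed in batches. Keep them out of ethanol, which extracts lipid.

Agree on block layout and blinded labels before submission, since several samples per block saves sectioning. Keep a kit ready for mice reaching humane endpoints early, and analyze their tissues separately from timed collections.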